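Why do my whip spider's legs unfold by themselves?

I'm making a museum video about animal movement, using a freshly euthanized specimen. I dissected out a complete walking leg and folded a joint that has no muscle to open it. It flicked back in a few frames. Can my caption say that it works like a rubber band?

Best answer: Most people would first compare attached and detached legs, but that only tests the body's contribution. If the leg's base, the coxa, is narrow enough to hold blood inside, folding may pressurize the leg like a squeezed balloon.

That idea rests on sparse millipede observations, so test your animal. Working in saline, trim away the coxa and film again. A suddenly sluggish return suggests hydraulics. Then cut halfway along the segments on either side of the joint. Use your caption only if this open-ended piece still flicks straight.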